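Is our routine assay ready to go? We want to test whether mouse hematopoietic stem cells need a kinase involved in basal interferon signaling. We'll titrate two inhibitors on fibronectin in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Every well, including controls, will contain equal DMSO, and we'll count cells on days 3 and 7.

Solvent toxicity won't confound the comparison, since your DMSO is matched throughout. I also considered whether a single block, judged by growth alone, could be hidden by a replacement signal. That takes something to supply the replacement. In albumin-containing media such as SFEM, rapidly differentiating cells release inflammatory cytokines that probably do so, and interferon-linked dependence can stay invisible even at higher doses.

Your recipe has no albumin, and polyvinyl alcohol medium keeps those cytokines low, so that source of masking is absent. Run it as written. Pair treated and vehicle wells within each donor, renew two-thirds of the medium with inhibitor every two to three days, and compare absolute stem cell numbers at both time points.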